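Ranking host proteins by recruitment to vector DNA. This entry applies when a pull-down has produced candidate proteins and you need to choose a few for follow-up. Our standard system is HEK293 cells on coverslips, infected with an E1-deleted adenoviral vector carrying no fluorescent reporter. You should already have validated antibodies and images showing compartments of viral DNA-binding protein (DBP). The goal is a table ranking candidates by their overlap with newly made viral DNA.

1. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 16 to 20 hours after infection. Do not use EdC. It leaves viral DNA near background in HEK293 cells despite active replication, so the ranking would be meaningless.
2. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10, and permeabilize in 0.5% Triton X-100 for 5. Fixation comes first because prolonged probe treatment stalls replication in living labeled cells.
3. Immunostain DBP and the candidate in red and far-red, because the DNA probe occupies the green channel.
4. Apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Use this particular probe, since its intercalation accelerates a reaction that has given no useful signal with ordinary tetrazine dyes.
5. Stain infected cells without VdU alongside, because the probe binds unlabeled DNA too. True signal must exceed this control and coincide with DBP.
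6. Score overlap only after that check passes. Dark DBP compartments beside a working positive control suggest failed incorporation and say nothing about recruitment.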